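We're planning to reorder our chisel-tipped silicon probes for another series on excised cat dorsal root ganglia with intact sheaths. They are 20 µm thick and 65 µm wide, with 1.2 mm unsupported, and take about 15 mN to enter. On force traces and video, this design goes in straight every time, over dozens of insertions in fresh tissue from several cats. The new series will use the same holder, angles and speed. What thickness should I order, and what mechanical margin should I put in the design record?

Order the same 20 µm design, and record its margin with the ordinary pinned-tip calculation.

Thin shanks do often buckle on this sheath despite a good margin on paper, which is why an untried design should start from a free-tip calculation and come out much stiffer. Yours, though, already enters without bowing in tissue from several animals, under the conditions you will be using. That is exactly the evidence that justifies keeping a thinner shank, and thickening it would only displace more tissue.

For the record, first find the second moment of area from the width and thickness, I = wt³/12, which is about 4.3 × 10⁻²⁰ m⁴. Then use P = π²EI/(KL)², with E = 169 GPa, K = 0.7 and L = 1.2 mm. The buckling load is about 100 mN, or nearly seven times your entry force.

Write that down as the pinned-tip margin, cite your existing traces and videos as the basis for accepting the design, and send the drawing off unchanged.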